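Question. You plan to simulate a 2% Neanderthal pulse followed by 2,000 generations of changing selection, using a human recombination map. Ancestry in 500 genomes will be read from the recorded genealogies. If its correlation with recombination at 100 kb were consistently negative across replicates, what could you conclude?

Model answer. Comparing regions that differ in a second property is risky if that property feeds the measurement. Lung cells under deeper liquid, for instance, may seem slow at transport because particles take longer to reach them. In real Neanderthal maps, easier detection of long tracts where recombination is low probably explains the negative correlations that some callers and thresholds give. Those maps agree well only above several megabases.

That bias requires a detection step, and here there is none. The genealogies record every tract, however short. I would take the correlation at face value: drift gives no systematic correlation, so the modelled selection leaves more Neanderthal ancestry where recombination is low.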